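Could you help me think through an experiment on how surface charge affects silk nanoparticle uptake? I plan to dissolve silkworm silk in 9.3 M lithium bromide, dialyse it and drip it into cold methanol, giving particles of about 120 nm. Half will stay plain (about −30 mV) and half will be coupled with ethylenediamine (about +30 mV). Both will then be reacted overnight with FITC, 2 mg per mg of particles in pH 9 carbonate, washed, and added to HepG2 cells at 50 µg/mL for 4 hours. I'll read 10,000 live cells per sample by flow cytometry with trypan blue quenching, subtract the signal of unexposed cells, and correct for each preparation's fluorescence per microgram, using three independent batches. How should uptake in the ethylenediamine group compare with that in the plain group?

Let's start with what the cells are meant to see. Particles at +30 mV would normally bind the negative cell surface better, and be taken up more, than particles at −30 mV. But that positive charge comes from primary amines, which are exactly what FITC reacts with, so we need to count both.

FITC weighs about 389 g/mol, so 2 mg is about 5 µmol per mg of particles. Fibroin has roughly 0.2 to 0.4 µmol of carboxyl groups per mg, which caps how much ethylenediamine we can attach, and its own lysines add only a few hundredths. We therefore have over ten dye molecules per amine, and more per accessible amine. Hydrolysis consumes some FITC, but over hours, while amine coupling at pH 9 proceeds at least comparably fast. Overnight, we should expect the accessible amines to run out first.

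Each reaction replaces a positive ammonium with a neutral thiourea carrying a fluorescein with one to two negative charges. Capping roughly a third to a half of the amines would cancel their charge even before we count leftover carboxylates. We will probably go well beyond that, leaving the ethylenediamine particles negative too. Correcting for fluorescence per microgram adjusts for brightness but cannot restore charge.

Could labelling also cause aggregation? Passing through neutrality with a hydrophobic dye might, and clumps several hundred nanometres across would change settling and uptake. That merits a size check, but the charge contrast is lost even if the particles stay perfectly dispersed.

So we should expect broadly similar uptake, without the clear cationic advantage, and any remaining difference could reflect dye loading or clumping. To test charge, we should label one stock lightly, split it, and then couple ethylenediamine to half. We should confirm zeta potential and size on the final washed particles, and again in culture medium, before dosing.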